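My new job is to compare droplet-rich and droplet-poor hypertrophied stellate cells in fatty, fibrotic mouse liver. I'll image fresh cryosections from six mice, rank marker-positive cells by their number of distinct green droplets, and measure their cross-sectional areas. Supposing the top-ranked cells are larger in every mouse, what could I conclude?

Choosing the most granular cells sounds like the sorting trap, where an extreme reading selects apparently damaged material. There, the highest side scatter yields mostly opaque cells without discrete droplets, so one caps scatter and takes the medium band.

But that requires a signal that can be high without intact droplets, and perhaps the stress of sorting too. I have neither. I count the droplets themselves, in tissue, and a diffusely glowing cell can't reach the top of my ranking.

I'll keep the top-ranked cells and compare the groups within each animal, treating mice as replicates. A consistent difference would show that larger cell profiles contain more droplets.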